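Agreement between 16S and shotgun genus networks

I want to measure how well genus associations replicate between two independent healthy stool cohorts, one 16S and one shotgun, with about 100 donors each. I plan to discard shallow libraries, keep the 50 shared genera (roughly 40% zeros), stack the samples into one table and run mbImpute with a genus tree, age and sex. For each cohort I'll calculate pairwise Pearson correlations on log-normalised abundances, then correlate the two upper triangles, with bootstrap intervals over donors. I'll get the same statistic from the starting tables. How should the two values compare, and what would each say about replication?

A real association between two genera first passes through extraction and then through either amplification or shotgun classification, each with its own biases. Finite depth turns some low abundances into zeros, which join the true absences. With about 100 donors, each correlation also carries sampling error of roughly 0.1. These effects generally weaken agreement, but the two starting tables remain independent measurements.

Stacking them for imputation ends that independence. mbImpute predicts a doubtful entry from other genera in the same sample, the same genus in other samples, and covariates. The coefficients linking genera are fitted once across both cohorts and guided by one tree. A relationship present in only one cohort, or arising from platform differences between them, can therefore be written into both. Genuine presence and absence patterns are partly lost along the way.

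This would matter little if only a few entries changed. With 40% zeros, however, roughly 64% of donors would have at least one zero for a typical pair if zeros fell independently. Even if only some are replaced, shared predictions enter much of each correlation. Comparing the upper triangles then counts the common model as replication. Bootstrapping the completed table preserves this bias and can put a narrow interval around it.

The imputed value will most likely be higher, but the increase would not demonstrate better replication or recovered biology. The starting value is the defensible measure of agreement across these cohorts and platforms, although noise attenuates it. To assess imputation, each cohort should be imputed separately, with refitting inside each bootstrap. Because the shared tree can still induce agreement, the full pipeline should also be run after shuffling each genus independently across donors within each cohort. Any agreement remaining in that null comes from the processing.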